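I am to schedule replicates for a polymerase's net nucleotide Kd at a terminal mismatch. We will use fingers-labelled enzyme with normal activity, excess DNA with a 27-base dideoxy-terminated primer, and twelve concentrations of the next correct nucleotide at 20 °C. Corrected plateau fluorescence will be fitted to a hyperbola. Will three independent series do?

I would be taking a constant from a curve whose form I chose beforehand, and fitted constants absorb whatever that form gets wrong. Re-dating a frozen cell family tree can inflate growth estimates, possibly because misplaced cells force divisions early.

In slow mismatch extension, the midpoint of the rates can lie severalfold above the net Kd, possibly because a second nucleotide hastens chemistry. But that needs chemistry to contribute to the signal. My primer has no 3′-OH, so nothing is incorporated, and the plateaus report binding at equilibrium.

The ordinary fit therefore gives this complex's net Kd. I will book three independently prepared series, fit each, and report the mean and spread with the primer stated.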